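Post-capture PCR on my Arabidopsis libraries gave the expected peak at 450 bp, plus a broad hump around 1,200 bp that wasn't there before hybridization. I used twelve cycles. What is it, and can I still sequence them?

It's most likely a PCR bubble product from overamplification, and if so, you can still sequence them. Once primers run low, unrelated library strands anneal through their shared adapter ends, leaving a single-stranded middle that makes them migrate as though they were much longer. They separate into normal strands when you denature for sequencing. Twelve cycles can be enough to do this if the capture recovered plenty of DNA.

To confirm it, dilute a small aliquot about tenfold into fresh PCR mix with fresh primers, run one or two cycles, clean it up and rerun the trace. Bubbles will collapse into the 450 bp peak. If they do, you can sequence the original libraries as they are, or recondition them all if your facility wants a clean trace.

The main catch is quantification. Qubit underestimates partly single-stranded DNA, and the hump inflates the average size, so you risk overloading the flow cell. Use a library qPCR assay and take 450 bp for the size correction. Don't size-select a bubble hump away, because it contains good library.

If the hump survives reconditioning, put the tube back on the magnet and rerun the clear supernatant, since bead carryover can also give a high molecular weight signal. If it's still there, you may have real long fragments that were too scarce to see before capture. These cluster poorly, so a small amount is harmless. For a large amount, add about 0.55x SPRI beads, keep the supernatant, and bring it to about 1x in total to recover the library.

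Next time, try eight to ten cycles, or run qPCR on a little of the captured material and stop before the plateau. You only need enough for QC and loading, and 10 nM in 20 µl is usually plenty. Amplifying just half the capture also leaves you a backup. When the reads arrive, check the duplicate rate, although bubbles alone don't mean that complexity is poor.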